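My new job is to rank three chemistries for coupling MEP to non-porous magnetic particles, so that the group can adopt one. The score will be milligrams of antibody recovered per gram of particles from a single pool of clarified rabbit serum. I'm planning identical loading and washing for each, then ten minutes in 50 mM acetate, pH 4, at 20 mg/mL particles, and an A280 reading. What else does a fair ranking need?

My score combines binding with release. Under these conditions weak acetate releases under 20% of bound antibody, so I could discard an excellent binder just for eluting it badly. Raising acetate to 0.5 M takes release to around 75%, though the product is less pure. Since other labs' results are mixed, I'll run both strengths on every chemistry before touching the pH.

Each loaded preparation gets split into equal aliquots and shaken for ten minutes at 20 mg/mL in either 50 mM or 0.5 M acetate. For the latter I need about 0.08 M sodium acetate with 0.42 M acetic acid, brought to pH 4.

A280 won't do, because the stronger buffer also strips more albumin. I'll assay IgG in feed, supernatant, wash and eluate, report binding and release separately, and note purity and eluate pH.

If 50 mM empties all three adequately, I'll rank with it. Otherwise I'll elute each twice with 0.5 M and rank on pooled IgG per gram, with purity alongside.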